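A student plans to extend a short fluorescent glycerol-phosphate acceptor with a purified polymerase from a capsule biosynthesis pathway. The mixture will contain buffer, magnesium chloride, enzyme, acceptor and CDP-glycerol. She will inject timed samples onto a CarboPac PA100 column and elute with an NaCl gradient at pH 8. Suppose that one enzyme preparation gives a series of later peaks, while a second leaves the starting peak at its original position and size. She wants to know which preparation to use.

**1. When does an unchanged retention time conceal chain growth?**

It does so when short tagged acceptors gain complete galactose/glycerol-phosphate repeats, as they do with Cps7D. Galactose moves the peak earlier and glycerol-phosphate moves it later, and the two shifts roughly cancel. Several repeats can then be added with little movement, which is why those reactions are scored on a gel.

**2. Can that cancellation occur in her mixture?**

No. Her only donor is CDP-glycerol, so no galactose can be added and the product is a glycerol-phosphate homopolymer. Such chains elute later as they grow under these conditions. Each transfer pushes the peak in the same direction, with nothing to pull it back.

**3. How should she read the chromatograms?**

She should read them in the usual way, overlaying each time point on the starting material and following the later peaks. The first preparation extends the acceptor, and the second gives no detectable extension in this assay. She should use the first preparation and continue to monitor it by HPLC.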